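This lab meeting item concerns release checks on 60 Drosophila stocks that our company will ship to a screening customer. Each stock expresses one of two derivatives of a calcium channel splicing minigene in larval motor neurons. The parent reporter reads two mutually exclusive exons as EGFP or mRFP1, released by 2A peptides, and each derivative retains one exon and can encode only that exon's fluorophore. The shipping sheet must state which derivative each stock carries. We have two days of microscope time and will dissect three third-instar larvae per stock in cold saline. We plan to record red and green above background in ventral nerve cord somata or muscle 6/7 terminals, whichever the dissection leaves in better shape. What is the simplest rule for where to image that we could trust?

The question is whether the imaging site could change the color we call, so let's try the ways it might.

With the parent reporter, it certainly could. Different motor neurons may choose different exons, and the few that innervate muscles 6 and 7 need not represent the whole cord. But we are shipping derivatives, and each can encode only one fluorophore. Cell-specific splicing could make a neuron dim or dark, but it cannot turn a green stock red.

Could the protein sit in one compartment and miss the other? That would be a concern for fluorophores fused to a channel, whose trafficking might depend on the exon. Here the 2A peptides release them, so we expect soluble protein in both somata and terminals. Even incomplete release or poor filling of boutons would only cost us signal.

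Could differences in brightness fool us? mRFP1 is dimmer and bleaches more readily than EGFP, which would matter if we were measuring ratios or inferring red from the absence of green. We are recording both channels and asking which is present, so a weak preparation gives a blank rather than the wrong identity. Autofluorescence is also unlikely to imitate a single-color pattern of motor neuron somata or strings of boutons against the surrounding tissue.

That leaves the stocks themselves. A swapped vial would show the other color at either site, which is what this check is meant to catch. Three larvae could miss low-level mixing, but fixing the imaging site would do nothing to improve that.

So we keep the plan and image whichever site the dissection leaves in better shape. Clear green in motor neurons identifies the EGFP derivative, clear red identifies the mRFP1 derivative, and we enter the identity when all three larvae agree. A blank, double-positive or discordant result is no call, and we recheck that stock before shipping.

We can be highly confident that the two sites will agree wherever both give signal, because that follows from what the constructs can encode. There is no need to spend our two days imaging both.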